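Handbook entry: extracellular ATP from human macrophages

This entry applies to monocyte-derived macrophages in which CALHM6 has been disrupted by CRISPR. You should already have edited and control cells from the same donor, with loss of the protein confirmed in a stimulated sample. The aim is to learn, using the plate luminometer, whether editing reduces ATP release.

1. Seed about 150,000 resting cells per well in 48-well plates. Keep densities equal, because cell contact may affect release.
2. Keep normal calcium and magnesium in the medium. The quick chelation used for CALHM1 misses even well-expressed CALHM6, which probably remains internal until activation recruits it.
3. Add 50 µg/ml poly(I:C) and 100 ng/ml LPS to activate the cells. Include 1 mM ARL 67156 from the outset, since surface enzymes degrade slowly released ATP.
4. Give parallel edited and control wells the inhibitor alone to establish their baselines.
5. Leave the plate for three hours at 37°C. Do not wash or feed it, because the accumulated ATP is your signal.
6. Measure supernatants by luciferase, using nanomolar standards in the same medium because its composition affects light output.
7. Subtract the edited cells' rise over baseline from the controls' rise to isolate CALHM6-dependent release.
8. Check LDH and three-hour recovery of added ATP, because lysis can mimic release and degradation can hide it.

These conditions come from limited mouse work, so run a time course before relying on them in human cells.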